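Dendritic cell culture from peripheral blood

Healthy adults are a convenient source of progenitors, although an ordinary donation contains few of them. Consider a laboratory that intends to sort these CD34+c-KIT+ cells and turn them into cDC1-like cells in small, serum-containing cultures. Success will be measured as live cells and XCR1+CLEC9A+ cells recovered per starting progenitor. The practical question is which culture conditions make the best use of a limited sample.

The cytokine-only expansion customary for cord blood fails with this material. Direct seeding on feeders with the following cocktail improves recovery, although it remains unclear whether the timing or the cytokines are responsible. A major gain comes from exchanging parental OP9 for human bone marrow mesenchymal stromal cells (MSCs), which lifts live yield by about an order of magnitude and increases cDC1-like frequency.

Prepare round-bottom 96-well plates with 2,250 MSCs (16 Gy) and 750 OP9-hDLL1 cells (30 Gy) per well. The medium is IMDM supplemented with 10% fetal calf serum and 50 μM β-mercaptoethanol. Introduce 1,000 progenitors after 24 hours, together with 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Perform half changes, including cytokines, every six to seven days for two to three weeks.

Performance is not uniform between laboratories. Allocate cells from two or three donors to pre-expanded OP9/OP9-hDLL1, direct OP9/OP9-hDLL1 and direct MSC/OP9-hDLL1 cultures, matching cytokines in the latter two. Count after 14 days on feeders, and adopt MSCs only if their lead is clear.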